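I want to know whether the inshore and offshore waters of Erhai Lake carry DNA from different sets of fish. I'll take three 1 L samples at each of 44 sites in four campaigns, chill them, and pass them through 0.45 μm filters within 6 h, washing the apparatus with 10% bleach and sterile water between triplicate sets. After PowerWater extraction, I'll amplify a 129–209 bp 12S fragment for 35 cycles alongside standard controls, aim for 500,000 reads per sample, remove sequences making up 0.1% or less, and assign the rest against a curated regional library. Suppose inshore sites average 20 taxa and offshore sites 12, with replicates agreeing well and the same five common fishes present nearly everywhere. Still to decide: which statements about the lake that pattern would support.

Thirty-five cycles can amplify a few stray molecules, so contamination deserves sizing first. As a rough example, 0.1 mL carried into a litre is one part in ten thousand, below your cutoff at comparable DNA concentrations even before bleach destroys most of it. Sharing apparatus within triplicates could slightly flatter their agreement, but would not create a habitat difference. Reagent DNA could matter in weak samples, though it should also appear in blanks. If those are clean, eight extra taxa consistently inshore are very unlikely to be contamination, and five widespread common fishes are unsurprising.

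Detection limits matter more to the wording. Your cutoff is about 500 of 500,000 reads, so sequencing depth is ample, and the number of template molecules is likelier to run short. If a reaction receives roughly 1,000 fish copies, a taxon at 0.5% contributes five and is usually detected. With only 100 copies, it is missed about 60% of the time. Dilute offshore DNA could therefore lower richness, but dropout severe enough to explain a 40% gap should make replicates patchy, whereas yours agree. Dominant offshore fishes could also push rare ones consistently below 0.1%, which you can check in the unfiltered reads.

The pattern would support saying that inshore and offshore waters carry different detectable sets of fish DNA, with more taxa per site inshore and a shared core of common fishes. The taxon identities will tell you whether offshore sets are mostly subsets of inshore ones or have their own members, so separate nestedness from turnover before describing a distinct offshore assemblage. It would not establish fish abundance, true absence offshore, or residence at the sampling point, since DNA also arrives with currents, inflows and shoreline waste.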